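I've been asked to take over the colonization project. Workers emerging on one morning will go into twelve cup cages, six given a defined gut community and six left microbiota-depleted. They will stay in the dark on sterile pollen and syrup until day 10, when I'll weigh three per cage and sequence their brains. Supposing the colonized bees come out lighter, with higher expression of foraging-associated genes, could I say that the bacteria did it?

The only thing making these individuals developmentally comparable is a shared birthday. But animals mature at their own pace, and a small sample can easily put more of the advanced ones on one side. Everything that goes with maturity then gets credited to the treatment.

Caged workers do diverge. By day 8, even in darkness, some are forager-like while others remain nurse-like, and the share varies widely among cages. That state can be associated with about ten times as many brain genes as microbiota treatment. Forager-like bees are also lighter, so my two findings could both come from one uneven draw. I couldn't yet credit the bacteria.

I need each bee's state before choosing brains. I'll collect extra bees at random, weigh bodies and guts, and score the hypopharyngeal glands blind. Then I'll profile cuticular hydrocarbons by GC–MS and cluster them alongside nurses and pollen foragers from the source hives, checking that the forager-like cluster has lower weights and smaller glands.

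Using all the collected bees, I'll test whether colonization changes the forager-like share. If so, I'll select brains randomly and report adjusted and unadjusted results. Otherwise I'll balance states across treatments and include state in the expression model.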